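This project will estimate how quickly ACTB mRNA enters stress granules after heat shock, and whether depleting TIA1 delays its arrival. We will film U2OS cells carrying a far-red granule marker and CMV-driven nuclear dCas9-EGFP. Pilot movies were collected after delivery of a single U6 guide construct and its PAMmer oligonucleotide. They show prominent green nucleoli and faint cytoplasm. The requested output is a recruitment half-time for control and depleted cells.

Half-times will be fitted only once cytoplasmic fluorescence demonstrably reports ACTB. The pilot pattern suggests that most dCas9 lacks guide, so the faint signal could be leaked protein, whose kinetics would say nothing about the mRNA. Correcting the balance of guide to protein comes first.

1. We will place six ACTB cassettes on one plasmid, each with a U6 promoter, the existing spacer, a scaffold and a terminator, alongside a separate mCherry marker. We will use Gibson assembly with unique linkers, grow the plasmid in recombination-deficient bacteria and verify the repeat count.

2. We will move dCas9 under Tet-On control, starting near 1 µg/mL doxycycline 12 hours before transfection. The working dose must leave nuclei visible and cytoplasm dark without guide. The CMV line with six cassettes is our fallback.

3. We will deliver plasmid and PAMmer together and image about 24 hours later. Since six is not a proven optimum, one-copy and three-copy versions will run in parallel, each size with its own non-targeting control.

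4. For about 100 unstressed, mCherry-positive cells per condition, we will compute (mean cytoplasmic intensity − background)/(mean nuclear intensity − background). We will proceed if this increases with cassette count and exceeds the controls. Persistently bright nucleoli will prompt a review of guide supply before any spacer change.

5. We will confirm colocalization with smFISH, including within granules, and check that a PAM-proximal mismatch weakens labeling. ACTB RNA and protein levels must be unaffected by the probe.

6. We will then record new heat-shock movies, using the same construct and induction in both groups. Enrichment will be granule intensity divided by surrounding cytoplasmic intensity, both corrected for background. Each cell's half-time is when enrichment reaches halfway from its initial value to its plateau. Groups will be compared across independent transfections, provided that enrichment exceeds that seen with non-targeting guide.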